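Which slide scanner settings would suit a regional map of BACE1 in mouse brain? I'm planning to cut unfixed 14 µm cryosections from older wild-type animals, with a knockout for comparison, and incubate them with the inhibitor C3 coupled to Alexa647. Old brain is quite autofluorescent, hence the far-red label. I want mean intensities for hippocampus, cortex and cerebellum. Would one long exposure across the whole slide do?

**Best answer:** A map made that way would suggest little or no BACE1 in regions that really contain it. Practical experience at the bench is that Alexa647-C3 gives no usable staining in unfixed brain sections, so a dark background won't help you.

The fluorophore changes how C3 binds, even when attached where it faces solvent. Relative to the bare inhibitor, Alexa647 costs about a factor of ten in potency, while Alexa488 and Alexa568 gain about as much. The far-red probe is usable on unfixed overexpressing cells, but fails even on those after paraformaldehyde.

Use Alexa488-C3, which stains endogenous BACE1 in sections like yours. Expect poorer contrast from Alexa568-C3.

Block with 5% BSA in PBS for 45 minutes at room temperature. Incubate with 250 nM Alexa488-C3 in HEPES-buffered saline for one hour at 4 °C, then wash overnight at 4 °C in that saline plus 5% BSA. Scan both genotypes at one nonsaturating green exposure, and subtract the age-matched knockout's value from each corresponding region.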